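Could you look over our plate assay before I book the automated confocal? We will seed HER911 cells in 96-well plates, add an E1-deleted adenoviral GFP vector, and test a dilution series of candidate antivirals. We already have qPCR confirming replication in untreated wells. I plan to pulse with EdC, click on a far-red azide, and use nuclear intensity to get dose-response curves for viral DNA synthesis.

Change the nucleoside before you book. HER911 cells support vector replication but give near-background EdC labeling, whatever the microscope. Even your untreated wells would look inhibited.

Order 5-vinyl-2′-deoxyuridine (VdU) together with acridine orange–6-methyl-tetrazine (AO-6MT). This probe slips between DNA bases, which speeds its reaction with VdU. Standard tetrazine dyes are unlikely to show anything. Acridine orange overlaps GFP, so change reporters or measure the GFP contribution in unprobed wells.

1. Give 50 µM VdU between hours 16 and 20 of infection.
2. Program 3% paraformaldehyde for 15 minutes, 25 mM ammonium chloride for 10, and 0.5% Triton X-100 for 5.
3. Stain viral DNA-binding protein (DBP) with a far-red secondary.
4. Dispense freshly made 50 µM AO-6MT in PBS and hold at 37°C for 4 hours.

Start with a few drug-free wells, including lower VdU doses and none, and check infectious yield alongside. Proceed once DBP compartments are clearly brighter with VdU than without it. Keep those infected, probe-only wells on every plate as your baseline.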